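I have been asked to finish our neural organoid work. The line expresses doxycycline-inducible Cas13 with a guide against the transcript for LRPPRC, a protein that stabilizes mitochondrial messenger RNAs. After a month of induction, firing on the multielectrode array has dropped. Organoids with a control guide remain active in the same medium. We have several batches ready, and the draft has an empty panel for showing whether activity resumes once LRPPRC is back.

What would that panel need to show? Protein restoration has to be the only difference between the groups. Switching to drug-free medium fails that requirement, since doxycycline also hinders mitochondrial translation. Neurons with depleted mitochondrial transcripts might be unusually sensitive to it. My control-guide organoids have no such weakness, so their good health cannot clear the drug, and neither can a guide × medium interaction.

The central experiment must put LRPPRC back with induction still running.

1. I will recode the guide's target site in the cDNA, preserving the protein, and find a vector that accommodates it and reaches neurons inside the organoid.
2. I will titrate toward the level in uninduced organoids. Staining sections will tell me whether a normal average hides a few overloaded cells among many untouched ones.
3. Once firing has declined, I will randomize organoids to restoring or empty vector, balancing batch and baseline activity. Both groups will stay at the present doxycycline concentration. This comparison goes in the panel.
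4. In parallel, I will keep a drug-withdrawal group, medicated control-guide organoids and uninduced organoids. Some healthy ones will receive the vector as a toxicity check.
5. I will record over the following weeks and harvest matched organoids at the start, early in recovery and at the finish for LRPPRC, a downstream respiratory chain subunit and neuron counts.

If firing improves with the cDNA, I can argue for rescue by the protein. If it improves only in drug-free medium, and particularly before LRPPRC rises, doxycycline may be part of the deficit. I cannot interpret a failed rescue until I have examined coverage, excess expression and neuronal death.

I should not assume that the sensitivity exists here. It is inferred from a little mouse evidence, and experience elsewhere is mixed. Exposing organoids with a constitutive LRPPRC knockdown to doxycycline or vehicle will let me check.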